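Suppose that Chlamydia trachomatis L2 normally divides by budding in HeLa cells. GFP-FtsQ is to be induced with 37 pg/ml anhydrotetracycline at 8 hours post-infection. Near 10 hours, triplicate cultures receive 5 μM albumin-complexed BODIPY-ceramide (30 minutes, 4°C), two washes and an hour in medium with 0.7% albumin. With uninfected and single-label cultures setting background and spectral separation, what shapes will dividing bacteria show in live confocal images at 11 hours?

The main thing that could distort the shapes is the GFP-FtsQ itself, since too much of a division protein can stall septation and enlarge cells. That would take substantial overexpression, though, and 37 pg/ml is a very light induction lasting only three hours. The labeling is also unlikely to remodel the bacteria. The brief chill should at most delay them slightly, and during the warm hour the Golgi converts the probe to fluorescent sphingomyelin that reaches the bacteria, while albumin removes excess label from the host surface.

Resolution is a more practical limit. A reticulate body is roughly 1 μm across and confocal lateral resolution is roughly 0.25 μm, so the earliest buds, or those pointing along the optical axis, will be missed. Larger buds seen side-on will be resolved, and at 11 hours, around the first division, there is little crowding.

Given your supposition, expect asymmetric, snowman-like figures: a round mother cell with a smaller, membrane-labeled daughter protruding from one pole, and GFP-FtsQ probably concentrated at the budding site or neck. Buds will range from slight bulges to nearly mother-sized lobes, so some late pairs will look symmetric. Short z-stacks will help you catch the tilted ones.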